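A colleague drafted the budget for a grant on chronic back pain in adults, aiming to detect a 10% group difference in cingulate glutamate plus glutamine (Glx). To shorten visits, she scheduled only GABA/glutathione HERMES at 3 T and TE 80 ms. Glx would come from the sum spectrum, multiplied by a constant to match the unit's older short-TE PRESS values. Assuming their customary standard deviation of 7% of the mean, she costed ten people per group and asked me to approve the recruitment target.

The target is probably far too small, because it borrows the variability of a measurement she will not make. For 80% power at two-sided α = 0.05, each group needs about 16 × (CV/d)² people, where CV is SD/mean as a percentage and d is the percentage difference sought.

| Source of Glx | Rough planning CV | People per group |
|---|---|---|
| Short-TE PRESS | 7% | 8 |
| GABA difference spectrum | 15% | 36 |
| Sum spectrum | 20–25% | 64–100 |

The sum seems efficient because nothing is subtracted. Yet the difference spectrum draws on just as many transients and usually varies less among adults, while sum Glx may shift with linewidth.

Her constant achieves nothing here. It multiplies the SD and mean equally, leaving both the CV and the order of participants unchanged. Neither HERMES estimate reliably matches the PRESS order, so the smaller CV of the difference spectrum does not validate it either.

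I recommend paying for a few minutes of short-TE PRESS in the same voxel and naming it the primary outcome. Failing that, she should call Glx exploratory, prespecify the difference estimate, and reserve the sum for sensitivity analysis. Neither should be merged with the other or with the PRESS archive.

The proposal also needs a blinded review of CVs and linewidth correlations for each measure, region and scanner, along with frequency drift, which affects Glx co-editing. Since people in pain may move more, she should compare spectral quality between groups and adjust for linewidth and scanner.

These planning figures reflect Siemens scanners and Osprey, and laboratories disagree, so she should test them in a paired pilot. It should report a consistency intraclass correlation, a linewidth-adjusted Spearman correlation, and the slope of percentage difference against pair mean to reveal proportional bias. I would accept dropping PRESS only with consistency above about 0.75.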